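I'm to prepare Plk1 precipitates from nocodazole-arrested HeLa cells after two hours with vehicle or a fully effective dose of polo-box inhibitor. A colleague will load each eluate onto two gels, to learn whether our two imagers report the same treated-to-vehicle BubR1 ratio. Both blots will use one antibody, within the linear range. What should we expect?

A drug-versus-vehicle difference makes me pause, because it gathers up effects on coupled processes along with the intended one. BubR1 can shed a third to over half of its co-precipitation without competition, probably because Cdk1 priming declines when Plk1 is inhibited. Findings vary by lab, so a claim about direct blockade would need checking with phospho-PBIP1 and a resistant bait.

That error arises only when the loss is assigned to a mechanism, though. We're comparing instruments on the same eluates, and BubR1 missing for any reason is equally missing from both gels. I expect a ratio below 1, matching within blotting error if both imagers are sound. I'll prepare the usual two samples and split them evenly.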